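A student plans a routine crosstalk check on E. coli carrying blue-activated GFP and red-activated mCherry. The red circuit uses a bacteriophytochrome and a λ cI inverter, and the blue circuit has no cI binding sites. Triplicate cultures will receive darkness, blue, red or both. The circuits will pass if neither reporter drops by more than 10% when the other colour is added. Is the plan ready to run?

Model answer: The pass rule assumes that a circuit disturbs its neighbour only when its output is on. Yet one of these circuits inverts its signal. An inverting stage accumulates its regulator while the output is off, so any harm done by that regulator is built into the reference value, and induction relieves it.

In this plan, the blue-only culture has high cI, and the doubly lit culture has low cI. GFP could rise substantially when red is added, and the student would still certify the circuits as independent.

The plan needs revising. A cI inverter can suppress a circuit with no designed cI target, in the opposite direction to reporter burden, although why it does so is unknown. The student should record expected cI for all four conditions and count changes in either direction. Using background-corrected GFP per OD, the value under both lights should be divided by that under blue alone. A ratio above one suggests cI-associated suppression, while a ratio near one could conceal cancellation by burden. The same cultures should be set up with the red sensor lacking its inverter. If GFP depends on red only when the inverter is present, the inverter is implicated.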